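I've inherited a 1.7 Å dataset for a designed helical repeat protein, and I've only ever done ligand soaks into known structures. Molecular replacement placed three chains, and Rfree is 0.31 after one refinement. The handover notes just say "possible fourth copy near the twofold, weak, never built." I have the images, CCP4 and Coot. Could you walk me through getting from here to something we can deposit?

Settle the space group and fourth copy first, then finish the model. An Rfree of 0.31 is normal this early.

- Reprocess with xia2/DIALS, checking the images for streaks or weak unindexed spots and the logs for twinning and translational NCS. Keep the existing free flags.
- Rebuild the three chains in Coot, alternating with 10 to 20 REFMAC cycles using local NCS restraints. Check side chains carefully, since repeat proteins can be placed one repeat out.
- Look for a packing gap with helical difference density, keeping waters out of it. Fix the three chains and search with your best one in Phaser, relaxing the packing test.
- If the fourth copy overlaps its symmetry mate, test lower symmetry with Zanuda, remerging the data for any promising subgroup. If one orientation emerges and Rfree clearly improves, use that group. Otherwise, model it at 0.5 occupancy or less and check that REFMAC isn't pushing the mates apart. If the overlap defeats rebuilding, try a temporary ordered supercell (tripled for one-third occupancy), where REFMAC separates the copies by filling in unmeasured reflections given free flags. That map is heavily model-biased, so validate and deposit in the original cell.
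- If it fits without overlap, build normally. If no interpretable density appears, leave it out and say so in the deposition.
- Add waters, alternate conformations and TLS, aiming for an Rfree around 0.20 to 0.25.

Run MolProbity and the wwPDB validation server, then submit mmCIF coordinates, structure factors, the full construct sequence and scaling statistics through OneDep.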